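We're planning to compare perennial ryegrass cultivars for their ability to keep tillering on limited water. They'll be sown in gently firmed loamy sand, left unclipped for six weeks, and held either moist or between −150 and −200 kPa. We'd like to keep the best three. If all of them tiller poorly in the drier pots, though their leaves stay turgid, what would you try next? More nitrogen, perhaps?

Before adding anything, consider that your water supply is also the material the plants have to grow through. When one component does two jobs, adjusting it for the first can upset the second, and the damage gets blamed on the change you intended.

As water leaves soil, suction draws the grains together and roots must push harder. Impeded roots can then restrict a shoot that has enough water, probably by signalling. Turgid plants with few tillers would fit that, without proving it. You might write off the whole collection as needing too much water, or keep three that merely tolerate firm ground.

Even gently packed loamy sand can climb from about 0.3 to 1 MPa at the dry end of your range. At only 0.75 MPa, wheat with plentiful water has shorter leaves and up to half its tillers missing, and extra nitrate doesn't prevent the stunting. I suspect something similar in ryegrass, but you'd have to test it.

Keep nitrogen equal, particularly as nitrate itself increases root diameter. Measure resistance in both sets of pots with a 2 mm cone penetrometer, and look for thicker roots in the dry set. Then impose resistance alone, using sand columns with nutrient solution 30 cm below the surface and about 17 kg on a 14 cm disc, against foam-topped controls. If loading causes a similar proportional loss of tillers, postpone choosing your three until you've rescreened in a medium that stays soft, such as vermiculite.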